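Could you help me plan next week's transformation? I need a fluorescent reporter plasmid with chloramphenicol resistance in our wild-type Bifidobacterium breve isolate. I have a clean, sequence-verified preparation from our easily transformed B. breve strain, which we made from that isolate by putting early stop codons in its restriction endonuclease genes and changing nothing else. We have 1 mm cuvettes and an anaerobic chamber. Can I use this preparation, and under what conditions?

Yes, use it. Passage through another Bifidobacterium becomes risky when its methylation differs from the recipient's, which can happen within a species and can make plasmid perform worse than unmethylated DNA. Your donor comes from the recipient itself and retains its methyltransferase and specificity genes. The plasmid therefore carries the protective pattern, and remaking it in dam⁻ dcm⁻ E. coli would discard that advantage.

Grow the wild type anaerobically in MRS with cysteine and 0.2 M sucrose to an OD600 of 0.3–0.4. Chill the culture, wash it twice in cold 10% glycerol, and concentrate it 75-fold.

Mix 100 µL of cells with 250 ng of plasmid and leave them on ice for 15 minutes. Pulse for about 5 ms, starting at 1.5 kV. Add 0.9 mL of broth and recover anaerobically for 2.5 hours at 37°C.

Select on 10 µg/mL chloramphenicol for two to three days, with a no-DNA control alongside. These conditions are a starting point, so tune the voltage if colonies are scarce.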